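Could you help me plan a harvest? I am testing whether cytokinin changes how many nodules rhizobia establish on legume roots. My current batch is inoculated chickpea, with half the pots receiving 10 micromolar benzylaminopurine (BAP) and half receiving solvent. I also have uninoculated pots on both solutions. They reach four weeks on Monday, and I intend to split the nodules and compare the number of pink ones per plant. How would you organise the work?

Book a microscope, because splitting them will not be enough. By this age, BAP can give chickpea pseudonodules that have pink centres and peripheral vascular bundles but no rhizobia. Counting them could conceal inhibition or suggest stimulation.

1. Count every nodule-like structure on each plant.
2. Embed them in 3% agarose and cut central 100 micrometre vibratome sections, including from the pink ones.
3. Stain with 0.05% toluidine blue at pH 4.4. Set the timing using your inoculated solvent plants as positives and uninoculated BAP plants as negatives.
4. Score large central cells with dark purple contents as infected. If several sections show only smaller cells with clear interiors, score the structure as uninfected. Ignore stained walls, and list decayed specimens as unscorable.
5. If time is short, sample randomly within each plant and multiply its total by the sample's infected fraction. Never borrow another treatment's fraction.

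Inspect the uninoculated solvent pots for nodules to detect contamination. Evidence for pink pseudonodules is limited, so record colour beside each cell score to see how they agree in your material.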